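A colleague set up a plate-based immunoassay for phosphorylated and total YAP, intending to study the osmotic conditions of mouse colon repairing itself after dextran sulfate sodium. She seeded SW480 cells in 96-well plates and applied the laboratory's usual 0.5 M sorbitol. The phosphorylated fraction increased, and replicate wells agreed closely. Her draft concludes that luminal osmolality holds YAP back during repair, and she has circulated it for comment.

The conclusion does not follow, because her dose is about five times the tissue's rise of roughly 100 mOsm/kg. Phosphorylation climbs from 0.2 M upward, yet at 0.1 M it declines and YAP targets are induced, a response that needs OXSR1 but apparently not NLK. She should redo the assay at 0.1 M for 20 minutes and measure CTGF and CYR61 mRNA as well. Since not every laboratory sees this decline, she should check its direction across 0, 0.05, 0.1, 0.2 and 0.4 M on one evenly seeded plate.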